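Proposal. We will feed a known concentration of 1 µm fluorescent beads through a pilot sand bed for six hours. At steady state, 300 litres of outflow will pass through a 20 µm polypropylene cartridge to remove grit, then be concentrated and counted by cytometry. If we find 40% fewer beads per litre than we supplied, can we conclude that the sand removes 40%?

Review. You infer removal by subtraction, with a cleanup between the process and the count. Anything lost in such a step gets credited to the process. Evolutionary genetics offers a logical parallel: discarding very common variants can hide harmful mutations that spread alongside useful ones, so those changes are wrongly counted as adaptation.

Your cartridge is the discarding step, and any beads it keeps will flatter the sand. An entirely ineffective bed might produce your result.

With cyanobacteria of this size, 20 µm cartridges, including pleated ones, can reduce recovery to about 55–65%, probably by capture among the fibres. Beads may behave differently, so please measure it. Bypass the sand and run a counted suspension through the collection rig, in replicate. Start with 35 µm pleated polypropylene, using a 5 µm track-etched membrane as the reference. Choose a cartridge that matches it, confirm recovery in beads added to bead-free outflow, and allow for the remaining rig loss before attributing anything to the sand.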